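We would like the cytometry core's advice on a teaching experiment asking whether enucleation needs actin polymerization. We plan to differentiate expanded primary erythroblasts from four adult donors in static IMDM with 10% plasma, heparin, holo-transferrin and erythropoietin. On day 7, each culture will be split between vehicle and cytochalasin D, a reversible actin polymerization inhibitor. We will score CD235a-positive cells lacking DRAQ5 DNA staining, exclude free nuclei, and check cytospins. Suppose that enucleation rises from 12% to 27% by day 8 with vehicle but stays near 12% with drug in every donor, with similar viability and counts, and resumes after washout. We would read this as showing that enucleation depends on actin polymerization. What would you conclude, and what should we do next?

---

Let's see whether the drug could hold you at 12% while leaving enucleation itself intact. My first thought is that cytochalasin also blocks cytokinesis, so cells might be stuck in an earlier division and never become ready to expel a nucleus. But if the vehicle cultures were dividing substantially during that day and the treated ones were not, their counts should separate, and they don't. A large population of binucleate, immature cells would also be obvious on the cytospins you already plan. That makes an upstream block a weak explanation for the whole effect.

Could reticulocytes be forming and then dying in the drug? Viability alone might miss lysed cells, but counts are similar too, and destruction would have to balance production almost exactly in all four donors. General poisoning fits poorly as well, given that the cells stay viable and resume after washout.

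Then there is the measurement. Free nuclei carry some CD235a and could distort the denominator, but you exclude them. Fragments shed from drug-treated cells could pass as DNA-negative events, but that would raise the treated value and work against your result. The cytospins also give an independent view of whether the events gained with vehicle are real reticulocytes.

What about an unrelated drug target? The familiar problem is inhibition of glucose transport, and I know that as a property of cytochalasin B which D largely lacks at usual working doses. Washout does not prove specificity, but nothing here suggests another target, and a requirement for actin fits the mechanics of pushing out a nucleus and pinching off the cell.

I would therefore accept your reading with good confidence: enucleation in these cultures depends on actin polymerization. The experiment does not say which step of extrusion needs it, and your question does not require that. Go ahead as designed, and have the students plot each donor's paired values and washout recovery beside the cytospin images.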